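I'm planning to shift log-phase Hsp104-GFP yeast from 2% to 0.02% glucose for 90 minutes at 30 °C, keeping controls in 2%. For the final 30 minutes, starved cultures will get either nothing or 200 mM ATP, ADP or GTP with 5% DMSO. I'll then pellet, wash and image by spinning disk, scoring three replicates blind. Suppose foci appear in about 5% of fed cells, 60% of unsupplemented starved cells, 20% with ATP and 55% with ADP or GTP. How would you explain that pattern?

Hsp104 is an ATP-driven disaggregase that gathers on aggregated protein, so foci reflect the balance between aggregation and clearance. Abrupt glucose withdrawal lowers ATP, which slows both Hsp104 and Hsp70. The DMSO is presumably there to help charged nucleotides get in.

Could 5% DMSO be changing the foci itself? The unsupplemented cells don't receive it, but the ADP and GTP cultures get the same dose for the same time, and they sit at 55%, close to 60%. If the solvent cleared foci, they would have dropped too. Those cultures also carry a broadly similar salt and osmotic load. Neither shared exposure explains the 35-point gap between them and ATP.

So I'd read this as an ATP-specific effect. Starvation lowers ATP, aggregates accumulate, and supplying ATP partly restores their clearance or prevents more from forming, while ADP and GTP can't substitute. Going from 60% to 20% removes roughly three quarters of the rise above fed cells, which fits ATP shortage being a major cause of the foci.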